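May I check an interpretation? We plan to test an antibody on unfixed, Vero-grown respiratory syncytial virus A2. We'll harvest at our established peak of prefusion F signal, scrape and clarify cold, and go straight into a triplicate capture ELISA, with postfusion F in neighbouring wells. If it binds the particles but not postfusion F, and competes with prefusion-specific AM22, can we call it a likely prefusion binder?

Unfixed antigen raises the question of whether the form you prepare is the form you test. Unstable molecules convert as they sit, and A2 loses nearly all its prefusion F within three days at 4 °C. Sonicated stocks can be poor from the outset.

Such loss needs delay or rough handling, however, and you go directly from a timed, gentle harvest to the plate. Those are the conditions in which unfixed virus works.

So yes, that result would support prefusion-specific binding, at or near the AM22 site. Run the ELISA as planned and interpret it normally, with no fixation step.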